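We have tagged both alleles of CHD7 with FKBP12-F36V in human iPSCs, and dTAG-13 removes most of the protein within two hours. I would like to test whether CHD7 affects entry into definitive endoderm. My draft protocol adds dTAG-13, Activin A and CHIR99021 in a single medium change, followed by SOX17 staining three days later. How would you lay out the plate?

Build the plate around wells given dTAG-13 from 24 hours before Activin until staining, with matched vehicle. With simultaneous addition, cells receive the signal while CHD7, or the chromatin state it maintained, is still present, which could conceal a requirement. Check CHD7 loss and pluripotency markers at the medium change. Add one row starting at 0, 24 or 48 hours, dosed until fixation. Pretreat another row and withdraw compound at those times, blotting for recovery. The rows reveal onset and duration respectively. A day's lead is only a starting guess for CHD7, so try two days too.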